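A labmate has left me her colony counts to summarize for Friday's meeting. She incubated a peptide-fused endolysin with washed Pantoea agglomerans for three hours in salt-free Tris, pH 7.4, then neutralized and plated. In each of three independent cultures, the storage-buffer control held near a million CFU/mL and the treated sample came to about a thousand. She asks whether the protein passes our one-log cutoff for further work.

Killing by these fusions can depend sharply on buffer, pH and exposure time, so an active protein can look dead in Tris at 7.4. Had her counts stayed level, I would try HEPES, more alkaline Tris and longer incubations before rejecting it.

But her treated counts fell while the controls held, so there is no negative to question. The usual calculation answers her: log10(1,000,000/1,000) is three logs. I will report each culture's value and mark the protein as passing, with her assay conditions stated. This decision needs no extra buffers.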